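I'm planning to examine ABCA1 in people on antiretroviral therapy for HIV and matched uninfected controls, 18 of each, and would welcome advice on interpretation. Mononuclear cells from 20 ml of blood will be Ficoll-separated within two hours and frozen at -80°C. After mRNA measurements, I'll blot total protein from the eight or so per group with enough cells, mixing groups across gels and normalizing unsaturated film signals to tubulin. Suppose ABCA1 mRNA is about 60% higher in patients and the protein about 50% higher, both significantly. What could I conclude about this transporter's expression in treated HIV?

The protein comparison rests on fewer than half the participants, so the first question is whether having enough cells selects for unusual ABCA1 expression. Yield mainly reflects blood counts and recovery from Ficoll. To manufacture a 50% difference, it would have to be strongly related to ABCA1 and select differently in patients and controls. That is possible if immune recovery varies widely, but the similar mRNA increase in the full cohort makes it unlikely. Confirming that the blotted subset shows the same mRNA difference requires no further samples.

Cell composition also deserves thought, because monocytes generally express more ABCA1 than lymphocytes. Even if they supplied all the signal, their share would need to rise by half, for example from 15% to about 23%. A smaller shift could contribute, and differential counts would show by how much, but this concerns the source of the increase rather than its existence.

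The reasonable conclusion is that ABCA1 expression is about 1.5-fold higher in mononuclear cells from treated patients, at both mRNA and protein levels, with the protein estimate less precise. The design cannot separate infection from therapy, and greater cholesterol export would need to be shown with an efflux assay.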